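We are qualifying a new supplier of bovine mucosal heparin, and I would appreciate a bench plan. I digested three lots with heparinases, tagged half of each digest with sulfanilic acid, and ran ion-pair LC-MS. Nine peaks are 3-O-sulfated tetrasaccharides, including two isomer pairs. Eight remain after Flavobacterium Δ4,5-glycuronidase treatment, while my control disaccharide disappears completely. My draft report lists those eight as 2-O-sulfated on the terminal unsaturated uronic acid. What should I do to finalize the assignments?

Change those eight entries to unassigned. Your control shows that the glycuronidase is active, but active enzyme often leaves 3-O-sulfated tetrasaccharides intact despite a free 2-OH. Allow for it to miss half or more of them. It favors 6-O-sulfation on the adjacent glucosamine, and bovine intestinal heparin is low in 6-O-sulfate. Test the position directly as follows.

First, dilute 100 µL of each tagged digest three- to fivefold with 5 mM sodium phosphate, pH 7.0. Incubate for 24 hours at room temperature with 20 milliunits of Δ4,5 2-O-sulfatase alone. Carry along an untreated sample and, if available, a tetrasaccharide known to be 2-O-sulfated.

Next, overlay the 265 nm traces and inspect the masses. Score a peak as 2-O-sulfated if it declines as a product 79.96 Da lighter rises. After correction for ion-pairing adducts, m/z falls by 79.96 divided by the charge. Retention must also change, to rule out in-source sulfate loss. An unaffected peak is probably unsulfated there.

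Products are often already present in the digest, so watch for old peaks getting larger. Match decreases to increases for your isomers, ideally in fractions containing different proportions of them. A partly converted peak could hide coeluting isomers.

Then acquire diode-array spectra from the untagged halves. Terminal 2-O-sulfation moves the band near 232 nm to a wavelength roughly 2 nm shorter, so run known examples of both types identically.

Finally, report firm assignments only where enzyme and spectrum agree, and flag the others as tentative. Your one cleaved peak has extra support for a free 2-OH and possibly a 6-O-sulfated neighbor. Sulfatase products need not become cleavable by glycuronidase.

These tests say nothing about saturated ends and establish no other position. The failure rate is rough, and any contribution from the tag is unknown, so check structures critical to qualification by NMR or against standards.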